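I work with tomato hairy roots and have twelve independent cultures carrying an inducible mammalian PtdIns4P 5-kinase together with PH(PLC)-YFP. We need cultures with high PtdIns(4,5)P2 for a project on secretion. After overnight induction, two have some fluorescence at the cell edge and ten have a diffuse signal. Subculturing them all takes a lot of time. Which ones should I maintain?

Measure the lipids in all twelve before dropping any. Run replicated induced and mock samples beside roots lacking the kinase, using ³²P labeling with thin-layer chromatography, or phosphoinositide mass spectrometry. Maintain cultures with normal baselines whose PtdInsP2 and PtdInsP2/PtdInsP ratio rise reproducibly beyond the control response. In Arabidopsis roots, PH(PLC) can miss even a very large increase, so diffuse fluorescence may conceal your best culture. Whether tomato behaves likewise is uncertain, which you can check by comparing your images with the lipid values. Displacement of the PtdIns4P sensor PH(FAPP1) from the plasma membrane would add support.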